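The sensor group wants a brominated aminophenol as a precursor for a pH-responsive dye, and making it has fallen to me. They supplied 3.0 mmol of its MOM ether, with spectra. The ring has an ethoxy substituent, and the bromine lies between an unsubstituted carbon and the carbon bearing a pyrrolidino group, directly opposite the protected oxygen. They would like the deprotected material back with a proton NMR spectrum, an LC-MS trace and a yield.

The spectra of a crude deprotection record everything the acid did, including what it did to the ring. Here the amino and hydroxyl groups both push electron density onto the brominated carbon. That carbon can probably accept a proton and surrender its bromine to halide: ArBr + HX ⇌ ArH + BrX. In HCl, this makes a chlorinating mixture, so I could send back debrominated material along with a chloro analogue that is hard to separate. In HBr, the liberated Br₂ can remake the compound I want. Choosing the counterion therefore comes ahead of adjusting time or temperature.

The mechanism is unproven and experience is slight, so I will rehearse on 0.1 mmol. First I will make sure the sample is not a hydrochloride. I will also leave out electron-rich scavengers, which could make bromine loss permanent.

For each mmol, I will use 10 mL of dry methanol and cool the solution to −60 °C in the hood. Then I will drip in 0.30 mL of acetyl bromide per mmol, about 4 equivalents, allowing for the heat released as HBr forms. The mixture stays cold for half an hour and then stirs at room temperature for roughly 12 hours. Once the starting material is gone, I will remove the volatiles under vacuum and keep the hydrobromide, with no aqueous workup.

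Proton NMR cannot settle purity alone, since the chloro analogue has the same aromatic splitting. In the LC-MS, I will start from the product's ⁷⁹Br ion, part of a 1:1 pair. A 3:1 pair starting 44 units lower means chlorination, while an ion 78 units lower without a halogen pattern means debromination.

Finally, I will obtain a bromide or elemental analysis. The aniline nitrogen can hold HBr, and I need the true formula weight before quoting a yield.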